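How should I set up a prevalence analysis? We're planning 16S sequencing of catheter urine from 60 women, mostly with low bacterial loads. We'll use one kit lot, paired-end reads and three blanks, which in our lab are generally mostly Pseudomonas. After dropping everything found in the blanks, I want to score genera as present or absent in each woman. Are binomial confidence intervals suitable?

Best answer: Before choosing intervals, look at how "present" gets decided. A few control tubes are being asked to reveal everything that could enter sixty others. But anything in a shared solution at around one molecule per reaction, or less, gets pipetted into an unpredictable subset of tubes.

Your three blanks will catch only some of these minor reagent genera. The others will be scored as urinary bacteria, inflating both their prevalence and each woman's genus count. No confidence interval corrects that.

Build the table without treating "not in the blanks" as proof. Confirm that Pseudomonas, or another contaminant, consistently dominates blanks split before PCR. Remove clusters under 50 reads, list each blank's top five contaminants, and let C be the largest share any of them reaches in a given urine. Score genera above C as present, and omit those under 0.2 × C. Those between are only "likely", and only if missing from all blanks. For low-load urines lacking that reference, run replicate PCRs and count only repeatable genera unexplained by controls. Then calculate your binomial intervals, with and without the likely calls.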